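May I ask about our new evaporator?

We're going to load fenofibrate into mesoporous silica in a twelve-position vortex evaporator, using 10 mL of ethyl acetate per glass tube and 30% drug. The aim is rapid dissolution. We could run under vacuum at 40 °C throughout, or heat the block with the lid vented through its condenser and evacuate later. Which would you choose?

Whatever the instrument, you're shrinking a solution whose solute still has to find its way into pores. Heat generally delays saturation, which probably lets more adsorb before any can crystallize.

Your cool tubes could thus all end up with some crystals and sluggish release. I can only suspect that, because the evidence comes from rotary evaporators, which mix differently.

There, fenofibrate releases markedly faster after atmospheric boiling than after vacuum evaporation at 40 °C, so I'd choose the vented run. Check that the liquid itself boils at 77 °C, keep it moving until it has gone, and only then dry below 10 mbar for 30 minutes, checking residual solvent afterwards. Make a few tubes the cool way once, and compare non-sink dissolution. If the advantage carries over, the boiled samples should be clearly ahead.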